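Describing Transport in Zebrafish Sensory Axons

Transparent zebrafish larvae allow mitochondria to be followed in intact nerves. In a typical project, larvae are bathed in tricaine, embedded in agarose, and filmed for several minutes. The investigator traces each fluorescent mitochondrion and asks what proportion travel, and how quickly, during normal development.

A drug that stills an animal may alter its organelle traffic. In C. elegans touch neurons, 3 mM levamisole roughly doubles the proportion of mitochondria moving, even under mechanical restraint, yet anterograde travel is slower. Those effects cannot be assumed for tricaine in fish, so calibrate directly. Where welfare approval permits, compare matched larvae under restraint alone, drug alone, and both. Calculate moving over total mitochondria per larva, and assess speed separately. A shift shared by both drugged groups implicates the drug. In that case, take normal values from drug-free recordings.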